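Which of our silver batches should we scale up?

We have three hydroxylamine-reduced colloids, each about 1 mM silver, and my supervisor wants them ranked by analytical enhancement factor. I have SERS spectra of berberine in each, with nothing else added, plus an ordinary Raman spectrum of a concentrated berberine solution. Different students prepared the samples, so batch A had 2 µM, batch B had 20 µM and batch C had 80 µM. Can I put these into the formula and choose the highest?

Best answer: Remeasure all three at 1 µM first, immediately after mixing. Berberine itself aggregates this silver, and its signal peaks near 1 µM, drops severalfold at 10-100 µM and vanishes at 0.1 µM. The factor (I_SERS/c_SERS)/(I_Raman/c_Raman) also counts unadsorbed molecules, so B and C are penalised twice.

That optimum is approximate. Check neighbouring doses for the strongest extinction band near 700 nm, since neither visible aggregation nor calculated monolayer coverage locates the peak. Then rank the batches at one shared concentration.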